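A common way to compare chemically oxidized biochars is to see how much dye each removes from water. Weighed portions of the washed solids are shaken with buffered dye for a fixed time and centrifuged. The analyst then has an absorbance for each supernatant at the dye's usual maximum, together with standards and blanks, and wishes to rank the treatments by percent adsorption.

Converting these readings to concentrations assumes that the dissolved dye keeps its spectrum. Biochar oxidized with nitric acid, or harshly with nitric/sulfuric acid, can break that assumption. Even after repeated washing, it may shed brown fragments that appear to bind dye and move its band about 35 nm toward longer wavelengths. For a Gaussian band 80–100 nm wide at half height, that shift would by calculation lower the reading by roughly a third with no dye removed. A biochar-only blank corrects for the fragments' color but leaves their effect on the dye untouched.

Validate each combination of material, dye and pH before calculating anything.

1. Shake the biochar in dye-free buffer at the assay's dose and contact time, then centrifuge. Brown liquid is a warning.
2. Record full spectra of this leachate, the test supernatant and a dye-only control. Subtract the leachate spectrum from the test spectrum. Peak position and shape must match the control within replicate scatter. This is the central check.
3. Add known dye concentrations to solid-free leachate and compare the blank-corrected spectra with standards in buffer. Any difference indicates interference. This check follows from the proposed mechanism and is not yet established practice.
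4. If shape and response are unchanged, calculate percent adsorption as 100 × (C0 − Cf)/C0, where C0 is the control concentration and Cf the residual concentration.
5. If the band shifts, report the leaching and shift, state that the assay cannot quantify adsorption, and leave the material unranked. Reading at the new peak is unreliable because free and bound dye may absorb differently. A number requires a separately validated method, such as chromatography with spike recovery.

Gentler oxidation, for example with peroxide/sulfuric acid, may avoid the problem, and some dyes may be unaffected. The evidence is narrow and the binding is inferred, so each material's own spectra must decide.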